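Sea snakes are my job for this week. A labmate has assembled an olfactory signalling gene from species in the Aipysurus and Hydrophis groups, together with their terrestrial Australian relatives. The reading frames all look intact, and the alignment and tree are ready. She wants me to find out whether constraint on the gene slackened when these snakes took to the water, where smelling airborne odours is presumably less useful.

My first impulse is to tag everything marine and run RELAX once. But that would give two distinct radiations a single selection intensity, K. If one has tightened its hold on the gene, I could see a significant K above 1 and tell her there was no relaxation, while the other is actually well below 1. Intact reading frames don't reassure me, since relaxation can come before any disabling mutation.

I'll therefore plan three runs from the outset: a provisional combined one, the Aipysurus group alone, and the Hydrophis group alone. Internal branches go in with their tips. The land snakes will be my explicit reference throughout, and whichever marine group is sitting out stays unlabelled.

After adjusting for multiple tests, I'll compare the two estimates. She gets one statement about sea snakes only if they point the same way. Otherwise she gets two.

Branches within Hydrophis are short, so I won't split further or read a nonsignificant result as unchanged selection. Nor would relaxation by itself show that the gene no longer functions.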